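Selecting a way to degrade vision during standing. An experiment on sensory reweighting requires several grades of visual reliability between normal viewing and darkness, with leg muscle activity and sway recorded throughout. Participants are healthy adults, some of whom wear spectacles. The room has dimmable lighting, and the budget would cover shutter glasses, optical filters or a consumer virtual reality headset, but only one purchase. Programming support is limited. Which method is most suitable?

I would buy optical filters, specifically graded diffusing foils such as Bangerter foils, mounted on goggles that fit over spectacles. They need no programming, add little weight and cannot interfere with the EMG.

1. Use five conditions: clear goggles, three filter grades and darkness with the eyes open. Try foils around 0.4, 0.1 and light perception only, since mild blur often barely changes sway.
2. Cover the whole lens and mask the sides, because peripheral vision stabilizes stance well.
3. Measure acuity and contrast sensitivity through each filter, as the nominal grades are unreliable.
4. Fix the lighting and place a patterned scene about 1 m away. Dimming can add a grade, but dark adaptation makes it drift.
5. Record three 60-second trials per condition in counterbalanced order, allowing time to readapt after darkness.

Pilot on five or six people first, with feet together or on foam, since healthy adults in a comfortable stance may show too little change to separate the grades. If neighboring grades overlap, spread them further apart or stack foils.

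Shutter glasses are better if you need to switch vision within a trial, although they require photosensitive epilepsy screening. Their presets may not give you ordered grades, because higher levels usually block more vision but also flicker more slowly, and sway can be much the same across them. A headset is better for estimating visual gain from scene motion, but needs programming and can itself alter balance.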